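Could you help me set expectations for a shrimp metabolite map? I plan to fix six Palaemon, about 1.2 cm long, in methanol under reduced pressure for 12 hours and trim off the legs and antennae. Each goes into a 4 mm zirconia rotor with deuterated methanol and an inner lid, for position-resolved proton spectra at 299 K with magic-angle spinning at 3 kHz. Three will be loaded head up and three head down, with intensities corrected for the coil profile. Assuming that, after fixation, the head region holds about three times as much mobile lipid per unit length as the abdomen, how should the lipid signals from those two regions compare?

Magic-angle spinning averages out much of the susceptibility and residual dipolar broadening in tissue, so mobile lipids give fairly sharp proton peaks, while rigid material contributes little. A gradient along the spinning axis assigns those signals to slices along the rotor. After correction for the coil profile, the lipid integral in each slice is proportional to the mobile lipid it contains, provided relaxation is similar between slices.

Spinning does load the specimen, and the map would mislead if that ruptured the body and moved lipid between head and abdomen. With an internal radius of about 1.5 mm, 3 kHz gives roughly 50,000 g at the wall. Over such a short distance, however, that produces only about 3 bar of fluid pressure, and the immersed tissue bears only the fraction due to its density difference from methanol. Twelve hours in methanol will have firmed an animal this small throughout, and it is supported by its cuticle and the rotor wall, with the lid holding everything in. The force also points outward from the axis, whereas you are mapping along it. Slight compression against the wall leaves material in the same slice. Changing the ratio would take bulk movement over several millimetres lengthwise, which the spinning does little to drive.

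You should therefore see about three times as much lipid signal per unit length in the head region as in the abdomen, most clearly in the methylene peak near 1.3 ppm and the terminal methyl peak near 0.9 ppm. Compare integrated areas over equal lengths, since line widths and total region lengths can differ. Any lipid extracted during fixation is already accounted for in your assumed ratio. The strong end of the profile should swap sides between the head-up and head-down animals, with both sets giving close to 3:1, allowing for individual variation.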